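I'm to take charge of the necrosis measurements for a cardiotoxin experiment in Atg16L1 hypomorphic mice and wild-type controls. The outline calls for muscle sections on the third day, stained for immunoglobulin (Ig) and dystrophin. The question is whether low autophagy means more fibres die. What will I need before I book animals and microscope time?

Above all, I need to avoid equating Ig with death. At day 3, these mutants have Ig in most fibres outside the lesion, although the fibres look normal. Wild-types lack that zone. By day 6 it is Ig-free, with dystrophin back at the sarcolemma, if fainter than in wild-type. Survival is the natural reading, but the images were never quantified and can't track any single fibre. The pattern is known for tibialis anterior in eight-week-old males, and I'll still look if ours differ.

First I'll add a nuclear stain and view entire sections from every group. An Ig-positive fibre gets marked leaky if it has normal size and shape, peripheral nuclei and no infiltrate around it. Damaged fibres in the infiltrated lesion still count as necrotic, and I expect around five times the wild-type density in mutants.

Could dystrophin or nNOS settle doubtful cases? They can't, because both stain internally in either kind of fibre. I'll include a secondary-only slide in case endogenous Ig contributes to that signal.

For numbers, I'll try scoring whole sections blind, with thresholds from each group's uninjured controls, and give leaky and necrotic percentages separately. How accurate that is remains to be shown.

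Next I need a second cohort, to examine the corresponding region at day 6. Full-sized, Ig-negative fibres with peripheral nuclei and sarcolemmal dystrophin would support survival. Small, centrally nucleated ones would suggest replacement, but only beyond the level in uninjured mutants, which may have some already. I'd confirm with embryonic myosin.

I'll therefore book uninjured, day-3 and day-6 animals. If no normal-looking positive fibres turn up outside the lesion, I'll count the usual way. If they do, they stay out of the necrotic total when the region is intact at day 6, and go in when it has been replaced.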